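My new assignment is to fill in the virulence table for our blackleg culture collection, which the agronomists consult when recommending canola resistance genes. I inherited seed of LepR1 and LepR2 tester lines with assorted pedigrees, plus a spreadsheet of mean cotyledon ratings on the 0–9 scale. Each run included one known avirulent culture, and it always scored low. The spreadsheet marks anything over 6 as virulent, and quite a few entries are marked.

Before accepting those marks, I need to know how strongly these testers express their genes. A weak genetic background can add several points to an avirulent isolate's rating, carrying it well past 6. Other avirulent isolates stay low on the very same line, so our single check proves little. Reading earlier would not reliably help either.

My priority is to repeat the marked cultures with the same genes in a strong background.

1. I will obtain verified, homozygous, single-gene Topas introgression lines and their parent.
2. I will set each gene's cutoffs using several known avirulent isolates, expecting roughly 2–5, and a virulent one, expecting above 8.
3. I will rate about 32 lesions across eight seedlings on days 10 and 14, watching for mixed reactions or late collapse, which suggest weak expression.
4. I will rerun any culture that fails to exceed about 8 on the parent.

Clear restriction on a validated line earns an avirulent entry, and disease close to the parent's earns a virulent one. Meanwhile, those cells will read "undetermined", and nobody should drop a gene because of them.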